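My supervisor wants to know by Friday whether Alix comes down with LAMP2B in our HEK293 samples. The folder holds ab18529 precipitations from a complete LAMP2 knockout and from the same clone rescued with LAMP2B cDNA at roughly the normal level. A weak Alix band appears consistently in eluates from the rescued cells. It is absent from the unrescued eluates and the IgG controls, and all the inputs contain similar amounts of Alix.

An eluate contains the partners of everything the antibody catches, and ab18529 can catch LAMP2A as well as LAMP2B. In wild-type cells, that would make me question a weak Alix band. But our clone has lost all endogenous LAMP2, and the rescue cDNA encodes only B, so no LAMP2A is available to carry Alix. The usual comparison of rescued and unrescued cells answers the question. I will tell my supervisor that Alix co-precipitates with LAMP2B in the rescued line and prepare the figure from these blots.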